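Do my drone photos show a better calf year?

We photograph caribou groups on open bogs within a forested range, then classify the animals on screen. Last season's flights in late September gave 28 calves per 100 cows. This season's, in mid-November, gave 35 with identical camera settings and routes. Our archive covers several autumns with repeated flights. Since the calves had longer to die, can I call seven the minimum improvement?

Best answer: Estimate the seasonal slope from your archive before claiming any minimum. Fit ratio = intercept + b × day + c × year, then move both results to one mid-October day by subtracting b × (flight day − reference day). Repeat with b's upper and lower confidence limits, and allow for sampling error. If zero difference remains plausible, improvement is unproven.

Your drone samples only animals in the open. Mothers may join those groups later than other cows, so photographed ratios can rise while calves are dying. Identical camera settings cannot prevent that.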